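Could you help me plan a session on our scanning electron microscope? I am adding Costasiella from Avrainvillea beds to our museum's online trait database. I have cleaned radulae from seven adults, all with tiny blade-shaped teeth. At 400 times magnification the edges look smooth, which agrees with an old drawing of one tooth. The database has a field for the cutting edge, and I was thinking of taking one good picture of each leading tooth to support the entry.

Book enough time to work along each whole radula. In the related genus Elysia, one animal can have both smooth and finely denticulate blades, with denticles on an old descending tooth and none on the leading tooth. That finding rests on little material, and I cannot say whether it holds for your Costasiella, but one picture per animal could never reveal it. Your light microscope may miss fine denticles, and the drawing of a single tooth leaves smoothness unconfirmed.

1. Set each radula sideways on its stub so that you can see the cutting edges in both limbs. Make an overview map, counting away from the leading tooth in each direction.

2. Spend most of the session on close-ups of the entire edge of every mature tooth in view. Cover the ascending limb, the leading tooth and all of the descending limb. Do not stop after a run of smooth teeth or skip the old ones.

3. Give each tooth a spreadsheet row with its position, any damage and a score of denticulate, smooth or unscorable. Check apparently smooth edges at another tilt. Use unscorable for those that are concealed, fouled or broken.

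4. Total the denticulate and scorable teeth for each limb of each slug. Even one tooth with definite denticles shows that the slug can form them.

5. Where both states turn up, enter "smooth or finely denticulate within one radula" and upload an image of each with its tooth number. Use "smooth" only if you find no denticles in either limb, adding how much you examined and at what resolution.

Compare all seven adults before commenting on causes. Denticles consistently present before use and absent afterwards would point to wear, whereas smooth, mature, unused teeth cannot result from feeding. If there is no order, simply say so.

Should individuals prove mixed, flag the field as insufficient for telling species apart. Direct users to tooth tip shape, pericardium, dorsal sinuses where present, reproductive anatomy and DNA as well.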